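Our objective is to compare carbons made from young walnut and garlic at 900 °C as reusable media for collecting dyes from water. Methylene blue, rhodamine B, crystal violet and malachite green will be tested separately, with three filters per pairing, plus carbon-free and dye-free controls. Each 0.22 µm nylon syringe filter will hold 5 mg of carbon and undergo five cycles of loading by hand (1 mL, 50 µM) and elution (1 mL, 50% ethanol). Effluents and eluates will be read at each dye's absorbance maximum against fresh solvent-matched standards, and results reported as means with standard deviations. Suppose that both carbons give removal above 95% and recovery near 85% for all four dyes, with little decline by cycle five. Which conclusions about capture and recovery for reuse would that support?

The straightforward reading would be that both carbons capture all four dyes efficiently, release most of them into 50% ethanol and remain usable for at least five cycles. The carbon-free filters will show how much of that retention belongs to the nylon.

Recovery for reuse would be undermined if contact with the carbon or the eluent turned the dyes into something else. The likely changes, however, would show in these readings. Reduction to a leuco form, conversion of malachite green or crystal violet to the carbinol, and cleavage of the chromophore all remove visible colour, so they would count as lost dye. To inflate recovery, a product would have to form in quantity and absorb much like its parent. N-dealkylation can give coloured products, but substantial conversion generally needs an oxidant or prolonged illumination, and brief contact at room temperature gives it little opportunity. Aqueous ethanol is an ordinary solvent for these dyes, and the matched standards account for its effect on their spectra. Any appreciable alteration should therefore lie within the missing 15%.

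The straightforward reading holds. With retention above that of the carbon-free filters, we would conclude that both carbons remove over 95% of each dye at this loading, roughly 3–5 mg per gram, and return about 85% as usable dye over five cycles, with neither carbon clearly better under these conditions.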